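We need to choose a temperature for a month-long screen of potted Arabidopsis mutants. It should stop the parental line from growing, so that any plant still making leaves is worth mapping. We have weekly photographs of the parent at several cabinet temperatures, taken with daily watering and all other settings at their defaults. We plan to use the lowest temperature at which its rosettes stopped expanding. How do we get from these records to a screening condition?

Each photograph reflects both temperature and water balance. Water loss depends on how far the air falls short of saturation. At T °C, saturation vapor pressure in kPa is

S = 0.6108 × exp[17.27T/(T + 237.3)].

Air at RH percent relative humidity has a vapor pressure of S × RH/100, leaving a deficit D = S × (1 − RH/100). At 60%, D climbs from 1.1 kPa at 22°C to 2.4 at 36°C. Watering leaves this demand in place, and it may outrun the roots.

Rearranging gives RH = 100 × (1 − D/S). Holding D near 1.2 at 36°C, where S is 5.9, therefore takes 80% humidity. Under those conditions, wild type can grow for about a month.

Your apparent limit could thus be perhaps 4°C too low, and you might end up mapping tolerance of dry air. Before choosing, repeat the runs above 32°C with at least 80% humidity logged at plant height, then screen in equally humid air. That minimum comes from one laboratory and the mechanism is inferred, so include a second humidity in your pilot.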